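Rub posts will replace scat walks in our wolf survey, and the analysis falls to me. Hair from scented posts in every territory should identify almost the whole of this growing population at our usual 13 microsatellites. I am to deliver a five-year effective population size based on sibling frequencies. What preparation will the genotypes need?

Packmates visit the same posts, so the hair arrives in family batches. Oversampled families depress the estimate, which means I should remove nearby close kin. Sweeping a wider area sounds safer, but in wolves sampled this completely, stretching the distance from 10 to 25 km costs about 40% of the estimate. I need to stay within about one home range.

I'll set a first-degree cutoff from simulated families, starting at 0.45, drop one of each related pair detected within 12 km, and run COLONY with full likelihood and monogamy.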